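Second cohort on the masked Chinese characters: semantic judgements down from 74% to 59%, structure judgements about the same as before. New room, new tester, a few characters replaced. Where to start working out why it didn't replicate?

Start by splitting semantic accuracy by character, comparing only the items both cohorts saw. Stable structure judgements make a gross display fault less likely, so I'd check in this order:

1. If the shared characters still score about 74%, the replacements are responsible. Restore the originals, or match on frequency, stroke count and how clearly the radical signals the meaning. A few items can only explain 15 points if the set is small.
2. If everything dropped, compare the readers. Structure can be judged without reading Chinese, whereas meaning depends on fluency and on familiarity with simplified or traditional forms. Test them unmasked, and screen for about 95% correct.
3. Have both testers demonstrate their briefing. Different category definitions, practice or emphasis on speed could hurt just one task. Look for faster responses or a bias towards one key, and use a written script.
4. Measure timing with a photodiode, along with contrast, character size and font. A slightly poorer image can remove fine strokes while sparing the overall layout.

If nothing stands out, run a few original participants in both rooms with the original characters. With a small set, also test present/absent detection for each old and new character: if the hardest originals to see shared a semantic category, seeing nothing may have been a clue that the replacements removed. And put a confidence interval on the cohort difference, allowing for participants and items. With small samples, the first estimate may simply have been high, and you'd need a larger run with a fixed protocol.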